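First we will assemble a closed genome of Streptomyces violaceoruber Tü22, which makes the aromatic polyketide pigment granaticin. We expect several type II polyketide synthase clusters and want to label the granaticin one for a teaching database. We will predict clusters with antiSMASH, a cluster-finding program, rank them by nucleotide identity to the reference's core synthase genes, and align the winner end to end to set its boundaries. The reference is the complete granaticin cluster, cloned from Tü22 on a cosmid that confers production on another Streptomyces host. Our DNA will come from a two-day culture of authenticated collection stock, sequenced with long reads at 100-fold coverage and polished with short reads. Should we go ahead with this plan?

Several type II polyketide clusters may turn up, so could the wrong one win the ranking? Their ketosynthase and chain-length factor genes are homologous, and similarity across species does not always predict the product. Here, though, the reference came from Tü22 itself. The true locus should match at essentially 100% over thousands of bases, whereas a spore pigment cluster or another paralogue should differ at hundreds of positions. The end-to-end alignment then tests the tailoring, sugar and regulatory genes too. I see little room for confusion.

Could the assembly blur that distinction? Streptomyces DNA is about 70% GC, and the linear chromosome has terminal repeats that can complicate finishing. But type II synthases are encoded by short, separate genes, without the long repeated modules of type I systems. Long reads at 100-fold coverage should assemble a cluster of a few tens of kilobases, and the occasional error left after polishing is far too small to reverse the ranking.

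Might the culture have lost the cluster? Streptomycetes can delete large stretches of their chromosome arms, but authenticated stock grown for two days gives a deletion little opportunity to take over. Whether pigment has appeared by harvest is irrelevant, since the genes are present whether or not they are expressed.

That leaves the boundaries. Is a cosmid a sound guide to them? A partial clone would truncate the annotation, but this reference is the complete cluster and confers production on another host, which links the sequence to the compound. The host supplies ordinary precursors, and the cloned region might include a flanking gene or two. Neither would change which locus makes granaticin, and boundaries defined by a functional reference are appropriate for a teaching database.

Go ahead with the plan. It amounts to locating a functionally established sequence in the genome of the strain it came from, and I am very confident that it will label the right cluster.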